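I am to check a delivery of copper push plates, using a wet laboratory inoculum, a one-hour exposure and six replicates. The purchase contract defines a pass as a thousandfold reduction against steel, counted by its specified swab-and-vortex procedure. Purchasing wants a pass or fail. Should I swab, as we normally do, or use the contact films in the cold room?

I would be taking a method familiar from one material over to another. That misleads when its old performance is assumed to hold, and the new material changes something it relies on. Here it could well happen. Swabs nearly match contact films on steel, yet can give 100–1,000 times fewer colonies on copper, probably because injured cells die during collection. If I claimed to count every recoverable survivor, I would overstate the killing.

But the contract defines passing by the swab result itself. However many extra cells a film might revive, they cannot change that verdict.

I'll swab, with no added films or correction. I'll follow the specified procedure on both metals, subtract the mean log10 copper count from the steel one, and report whether the difference reaches three, naming the method.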